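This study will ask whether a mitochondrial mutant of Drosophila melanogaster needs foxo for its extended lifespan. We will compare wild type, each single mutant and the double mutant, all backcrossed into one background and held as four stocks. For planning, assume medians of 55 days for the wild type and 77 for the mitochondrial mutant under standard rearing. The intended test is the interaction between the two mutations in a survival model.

A wild-type median of 55 days is low, whereas 77 falls within the published healthy range of about 70–90. There may be no extension for foxo to explain. An undetected infection can shorten a control stock's life regardless of backcrossing or replication, and uneven infection among four stocks could also mimic a genetic interaction. Nora virus is the main suspect, but accompanying bacteria or another pathogen may do the harm. The interaction test will therefore wait for the following work.

1. All four stocks will be screened for Nora by RT-qPCR at 5 ng total RNA per 10 μl reaction, with a host reference gene and a positive control. Pools will come from flies held longer than three weeks under assay conditions, as titres in stock bottles are often low.
2. An additional wild type will help establish whether strain or rearing explains the low median.
3. Any positive result will trigger bleaching of all four stocks, keeping their treatment equal. Embryos will spend 3 minutes in 3% bleach, receive two distilled water rinses of 1 minute each, and be recolonized from the food. This removes a false advantage over a Nora-positive control. If tests are negative but the control remains unusually short-lived, we will try the same treatment first. We will allow some weeks and record that the microbiome has been reset.
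4. Descendants and aged members of each cohort will be retested, because clean stocks can become positive. As initial precautions, they will be handled apart, away from feces and spent food of untested flies.
5. Bleached and unbleached stocks will be assayed concurrently. We will not attribute any recovery specifically to Nora, which would require adding it back to cleaned flies.

If the mitochondrial mutant loses its advantage after cleaning, we will not credit it with a direct effect on aging and will cancel the foxo analysis. If it keeps the advantage, we will confirm it with an independent allele and estimate the interaction from the cleaned cohorts.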